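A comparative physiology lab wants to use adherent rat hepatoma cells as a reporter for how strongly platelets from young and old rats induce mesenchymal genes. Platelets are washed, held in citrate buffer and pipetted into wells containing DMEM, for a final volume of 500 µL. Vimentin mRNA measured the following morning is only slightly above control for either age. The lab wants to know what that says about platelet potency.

Measured induction reflects both potency and how much survives the trip to the cells. Leaving citrate, platelets meet about 1.8 mM calcium, which probably permits activation en route, so low readings may understate potency. EGTA binds calcium one to one, which suggests adding about 2 mM just before the platelets. The volume of 100 mM stock is therefore 2 × 500 ÷ 100 = 10 µL. Platelet function also needs some calcium, and exceeding 3 mM can extinguish induction. Because this reasoning is unconfirmed, titrate from zero to 3.5 mM, taking the peak that preserves baseline, attachment and TGF-β responsiveness.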